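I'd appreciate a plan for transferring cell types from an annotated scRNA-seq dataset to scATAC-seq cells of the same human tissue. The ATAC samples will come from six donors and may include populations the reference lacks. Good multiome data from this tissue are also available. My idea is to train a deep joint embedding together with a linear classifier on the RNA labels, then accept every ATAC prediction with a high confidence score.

A quick run of that design could pass off unfamiliar populations as confidently identified reference types. Every available label is wrong for such cells, yet the classifier loss raises their confidence in approximately half of methods. Meanwhile, shared types usually show no clear improvement, and GLUE's accuracy falls even with paired data. The standout exception is scDML, which should be supervised.

Given your multiome data, use Bridge or paired GLUE without a label loss, then fit a k-nearest-neighbor classifier (k = 30) to the embedded RNA cells. These methods are the most accurate overall, though they can lose their lead when paired ATAC cells have about a thousand features or fewer. Both also cope badly with ATAC-only types. A preliminary scGCN pass, with manual review of diffuse, uncertain predictions, could be useful there.

To evaluate supervision, reserve some multiome donors and conceal their pairing. Compare zero with a few positive weights across several seeds, scoring ATAC balanced accuracy with an unchanged readout. Switch only for a gain exceeding seed variation that survives a check for overconfidence on ATAC-only types. Failing that, remain unsupervised.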